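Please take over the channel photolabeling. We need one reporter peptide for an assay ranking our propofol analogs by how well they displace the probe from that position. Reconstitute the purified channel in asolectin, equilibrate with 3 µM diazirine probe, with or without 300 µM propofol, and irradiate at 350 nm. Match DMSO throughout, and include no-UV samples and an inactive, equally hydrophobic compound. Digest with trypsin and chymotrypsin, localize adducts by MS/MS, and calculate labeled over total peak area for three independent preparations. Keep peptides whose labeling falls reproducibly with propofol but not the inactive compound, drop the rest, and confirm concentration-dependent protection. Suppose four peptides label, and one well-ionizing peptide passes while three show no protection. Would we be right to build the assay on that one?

A fall in labeled peptide can mean that less probe occupied the site, that less probe was available or activated, or that the adduct was recovered less efficiently. Optical screening is unlikely because propofol absorbs very little at 350 nm. Propofol could alter probe partitioning into asolectin or disturb the bilayer, but the equally hydrophobic inactive compound tests for that, and DMSO is matched. The three unprotected peptides add useful evidence, since a general loss of probe or photochemical yield should have lowered their labeling too.

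After irradiation, the adduct may change cleavage, recovery and ionization, so labeled over total area is not an absolute occupancy. Those biases should be similar for the same peptide with and without competitor, leaving relative protection interpretable. The ratio also compensates for differences in protein recovery. The no-UV samples exclude unrelated signals at the adduct mass, and MS/MS establishes where the probe attached. Good ionization helps precision but cannot itself create selective, concentration-dependent protection.

Discarding three peptides would matter if the goal were a complete map of binding sites. They could represent lipid-facing labeling, or pockets that propofol occupies weakly, and an analog might bind there unnoticed. The assay, however, is meant to rank displacement from one position. Signals that do not respond to propofol contribute nothing to that ranking, and pooling them would dilute the response.

Protection could also arise through a conformational change instead of direct competition for the pocket. This limits structural claims, but reduced probe labeling at that position remains the quantity being ranked. Likewise, the ranking will describe apparent displacement potency under these lipid conditions, which need not equal anesthetic potency.

Building the assay on the single passing peptide is justified, provided the planned concentration series confirms protection, and the work should go ahead unchanged. The risk that this reporter reflects a general labeling or recovery artifact appears low, and confidence in its suitability for the stated purpose is fairly high.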